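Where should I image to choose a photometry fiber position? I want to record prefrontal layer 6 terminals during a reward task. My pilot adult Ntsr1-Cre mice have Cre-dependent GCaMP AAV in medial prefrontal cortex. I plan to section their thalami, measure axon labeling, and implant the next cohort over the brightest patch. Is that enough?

**Best answer:** Image nucleus accumbens too, because your terminals may be there. Prefrontal results with Ntsr1-Cre vary between labs. GN220 can skip layer 6 and label a few layer 5a cells projecting heavily to accumbens, while a line listed as GN209 can give mostly layer 6 corticothalamic cells with some in layer 5. Whether the founder causes this is untested. Find out which you have, then check your pilots by staining for GFP, calbindin, Ctip2 and FoxP2. Cells between the calbindin and Ctip2 bands are in layer 5a. If yours sit there, consider FoxP2-Cre before implanting.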